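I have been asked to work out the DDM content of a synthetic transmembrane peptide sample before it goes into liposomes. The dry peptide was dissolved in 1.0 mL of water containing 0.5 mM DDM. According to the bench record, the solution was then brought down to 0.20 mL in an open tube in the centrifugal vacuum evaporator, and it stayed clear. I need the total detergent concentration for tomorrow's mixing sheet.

My instinct is to multiply by five. That would be unsafe after ultrafiltration, where retention depends on the device and starting concentration, whatever the micelle mass. Dilute DDM slips through 50 kDa polyethersulfone, yet builds up over 50 kDa cellulose.

This sample, though, lost its water by evaporation. There was no membrane and no filtrate, and DDM is not volatile, so all of it is still in the tube. Simple scaling is right: 0.5 mM × 1.0/0.20 gives 2.5 mM, or 0.50 µmol in total. I will enter that.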